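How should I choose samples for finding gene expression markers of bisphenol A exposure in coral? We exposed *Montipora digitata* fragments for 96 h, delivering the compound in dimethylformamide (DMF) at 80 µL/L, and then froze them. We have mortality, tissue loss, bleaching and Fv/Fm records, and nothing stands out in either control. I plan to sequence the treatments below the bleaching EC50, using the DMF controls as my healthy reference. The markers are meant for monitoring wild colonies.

Settle whether that reference is healthy before paying for sequencing. At your dose, DMF can cause this species to push out its mesenterial filaments, or digestive threads. Your four endpoints can miss that stress even at well over ten times the dose. Comparing against DMF controls removes a simple additive solvent effect, but it cannot show that a marker works in colonies that have never met DMF. Whether the two chemicals interact is untested.

I would produce new samples without a carrier.

1. Saturate seawater by stirring it with surplus bisphenol A in glass for at least 48 h at your exposure temperature. After at least an hour of settling, draw off the middle 80% with a glass pipette, leaving solids behind.
2. Run a pilot to choose seawater dilutions, as bleaching and death may be hundreds of times apart.
3. Give each group six individually housed fragments, including a seawater reference and a 38 µg/L copper bleaching control.
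4. Replace solutions at 48 h, or more often if fresh and aged samples show losses above 20%. Use measured means when recovery, 100 × measured/nominal, is outside 80–120%.
5. Scale brightness gains from standardized greyscale photographs as 100 × (value − minimum)/(maximum − minimum), using the whole experiment's range. Proposed limits for your reference group are no deaths, at most one fragment losing tissue, starting Fv/Fm of at least 0.45 and bleaching no higher than 30%.
6. Estimate the bleaching EC50 and LC50 afresh, and sequence treatments below the lower value.

Should DMF prove essential, use an equal dose of roughly 6 µL/L or less and retain both controls. Score filament ejection and deep polyp retraction by stereomicroscope before freezing. If either is commoner with DMF, cut the dose and regard those samples as potentially confounded. The evidence comes from a single clone, so check your own animals.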